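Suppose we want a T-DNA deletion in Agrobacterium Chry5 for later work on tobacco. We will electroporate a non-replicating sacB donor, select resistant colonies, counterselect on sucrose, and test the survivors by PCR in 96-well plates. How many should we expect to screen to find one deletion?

A deletion requires two crossovers. Let f be the fraction of screened colonies descended from integrants, and r the fraction of those carrying the deletion. Screening N colonies yields N × f × r deletions on average.

Choosing N = 1/(fr) assumes f exceeds zero, yet here first crossovers can be undetectable. Sucrose cannot create them.

So check selection with no-DNA cells, delivery with a same-resistance replicating plasmid, and integration by junction PCR. With sound controls and no integrants, stop increasing N and use a replicating donor with a selectable, colored cassette, which can recover this deletion.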